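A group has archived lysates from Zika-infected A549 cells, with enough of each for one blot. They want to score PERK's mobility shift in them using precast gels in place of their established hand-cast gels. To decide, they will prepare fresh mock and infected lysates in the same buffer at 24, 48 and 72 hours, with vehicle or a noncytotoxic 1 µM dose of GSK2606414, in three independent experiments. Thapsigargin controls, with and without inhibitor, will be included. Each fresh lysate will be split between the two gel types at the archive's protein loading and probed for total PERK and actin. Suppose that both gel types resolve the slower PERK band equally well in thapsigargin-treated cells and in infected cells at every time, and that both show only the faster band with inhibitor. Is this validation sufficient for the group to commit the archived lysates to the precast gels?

PERK is a large protein whose phosphorylation produces a modest change in mobility, and gels differing in acrylamide content or buffer chemistry can compress that change until it disappears. With one blot available per archived sample, such a failure would be irreversible. Thapsigargin alone would be a weak test, since it drives a strong shift that may remain visible when a partial one is lost. Here, however, the precast gels also resolve the shift caused by infection itself, at all three times and in three independent experiments.

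The identity of the slower band is reasonably secure. GSK2606414 can inhibit other kinases, including RIPK1, and at 1 µM it might alter the infection without killing the cells. That would complicate a claim about PERK's role in viral replication. It matters little for choosing a gel, because the band is detected with a PERK antibody, appears with thapsigargin and collapses with inhibitor in that uninfected control too. Any stress caused by the vehicle would show in the mock samples. Above all, each lysate is split, so whatever the treatments did to the cells is presented equally to both gels.

Salt and detergent in a lysis buffer can distort migration differently in different gel systems, and heavy loading can merge neighbouring bands. Both have been tested directly by using the archive's buffer and protein load. Actin would say little about transfer of a protein as large as PERK, but the visible PERK bands establish that transfer is adequate.

The remaining difference is storage. Archived lysates could have lost phosphate groups or suffered some proteolysis, which fresh material cannot reveal. Such damage would already be in the tube, however, and hand-cast gels would not restore the shift. Nothing described suggests that storage would selectively disadvantage the precast format, and spending irreplaceable samples to explore that remote possibility would have a definite cost.

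The validation is sufficient, with good confidence. The group should run the archived lysates on the precast gels under the conditions tested.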